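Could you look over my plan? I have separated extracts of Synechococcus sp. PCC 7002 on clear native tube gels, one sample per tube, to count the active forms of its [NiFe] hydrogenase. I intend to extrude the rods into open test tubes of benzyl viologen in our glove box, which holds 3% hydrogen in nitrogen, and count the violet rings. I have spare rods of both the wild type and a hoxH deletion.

Stain the rods under 100% hydrogen. Your box supplies only about 24 µM dissolved H2, against 800 µM from the pure gas. Forms respond unequally to that shortage, so even a major ring could stay invisible.

Inside the box, seal each rod in a gas-tight tube with anoxic buffer and 1 mM benzyl viologen. Flush with pure hydrogen at a safely vented station, and photograph through the glass until no new rings appear. Count those absent from the deletion. Use matched spare rods under box gas only to identify forms that need high hydrogen.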